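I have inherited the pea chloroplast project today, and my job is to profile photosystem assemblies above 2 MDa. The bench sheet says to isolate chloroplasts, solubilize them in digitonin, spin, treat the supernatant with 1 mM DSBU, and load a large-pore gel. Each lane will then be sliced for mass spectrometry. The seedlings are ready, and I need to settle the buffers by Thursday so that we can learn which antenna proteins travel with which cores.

Complexome profiles arise from whatever the detergent releases, separated on a gel and identified slice by slice. Release becomes limiting when intact chloroplasts are cross-linked first, because they then largely resist digitonin. That would call for extraction in 1% SDS, with the covalent links holding assemblies together. On my sheet, however, DSBU goes into the cleared supernatant, so it cannot hinder extraction. My complexes must also survive solubilization before any links exist, and SDS would dismantle them. I will keep digitonin and prepare the usual blue native buffers with Coomassie.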